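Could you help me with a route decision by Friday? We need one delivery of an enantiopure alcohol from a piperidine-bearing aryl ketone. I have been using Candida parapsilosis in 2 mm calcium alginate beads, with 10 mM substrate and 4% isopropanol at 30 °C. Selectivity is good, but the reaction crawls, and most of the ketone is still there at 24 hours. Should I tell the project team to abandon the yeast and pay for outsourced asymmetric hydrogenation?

Hold that decision until you have tried zinc-gelled beads, because calcium beads may understate what your yeast can do with a slow ketone. Split one slurry today between chilled 2% w/v zinc chloride and calcium chloride. Cure for 12 hours, wash with Tris, and follow both reactions for a day. Despite its toxic reputation, zinc can raise conversion substantially, even with amine-bearing substrates. Its weakness emerges over repeated cycles, which your single delivery avoids. The gain is not established for your compound, so let this comparison decide, and outsource if neither batch meets your conversion and enantiopurity targets.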